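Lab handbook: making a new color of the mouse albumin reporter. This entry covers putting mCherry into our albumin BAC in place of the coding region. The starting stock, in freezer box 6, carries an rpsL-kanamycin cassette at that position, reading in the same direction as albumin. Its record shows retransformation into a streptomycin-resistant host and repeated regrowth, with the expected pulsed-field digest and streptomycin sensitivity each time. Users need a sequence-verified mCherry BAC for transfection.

Most people would thaw the stock and go straight to the exchange, and that is correct. Cassette orientation becomes a concern when a stable intermediate has yet to be recovered, as at human transthyretin, where the cassette must oppose the gene. This intermediate already survives regrowth intact, so rebuilding it gains nothing.

1. Grow the stock with backbone antibiotic and kanamycin, and test a sample on streptomycin. Counterselection requires sensitive starting cells.
2. Amplify mCherry with 50-base arms matching the DNA on either side of the cassette. Point it in albumin's direction so that the albumin promoter drives it.
3. Restore and induce the recombineering functions, then electroporate the product. The exchange depends on those proteins.
4. Allow recovery, then plate on streptomycin with backbone antibiotic. This selects for loss of rpsL function while retaining the BAC.
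5. Test both junctions by PCR, because mutations and deletions also give resistant colonies.
6. Retransform a positive to remove residual intermediate. Repeat the digest and sequence the insert and junctions to exclude rearrangements and PCR errors.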